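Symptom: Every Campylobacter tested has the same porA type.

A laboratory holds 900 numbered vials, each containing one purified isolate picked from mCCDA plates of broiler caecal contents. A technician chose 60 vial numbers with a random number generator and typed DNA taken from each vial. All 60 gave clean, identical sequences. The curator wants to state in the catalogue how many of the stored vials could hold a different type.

The ordinary confidence limit is appropriate here. Identical results become misleading when picked colonies are used to describe a gut sample or all the growth on a plate, because types need not be equally likely to yield a pickable colony. In this case, the population of interest is the 900 vials. Each had the same chance of selection, and every selected vial gave a result. Whatever happened during the original picking, nothing favoured one type between the collection and the sample drawn from it.

1. Confirm from the worksheet that the draw covered all 900 numbers and that no chosen vial was swapped for a more convenient one.
2. Check that the extraction and PCR blanks were negative, as you would for any typing run.
3. Calculate the one-sided 95% upper limit for other types as 1 − 0.05^(1/n). This is the frequency at which n matching results would occur only 5% of the time. With n = 60, it is about 4.9%.
4. Multiply by the collection size, which gives about 44 vials. Because vials were drawn without replacement, this figure is slightly conservative.
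5. If the catalogue needs a tighter limit, plan a larger random sample. A sample of 150, all matching, would give about 2%. Extra typing helps here because the uncertainty comes from random sampling.
6. Write the entry as follows: "All 60 randomly selected isolates shared one porA type. With 95% confidence, fewer than 5% of the vials in this collection hold another type."

No further kind of assay is needed to answer the curator. Keep the entry about the stored isolates, since it does not describe the birds, and use the term "porA type", since several strains can share one.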